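To detect whether an enzyme closes a ring in a peptide, biochemists flank the ring site with tags and ask whether they stay linked after cutting. Yet the enzyme ProcM can fail on a peptide bearing the FLAG tag, possibly because of its dense charge, and succeed with a more neutral tag.

Similarly, a light-driven ion pump tested in frog eggs can lose its current when a tag is joined directly to its tail, possibly through obstruction or poor delivery to the surface. In each assay, the means of detection alters the activity to be detected.

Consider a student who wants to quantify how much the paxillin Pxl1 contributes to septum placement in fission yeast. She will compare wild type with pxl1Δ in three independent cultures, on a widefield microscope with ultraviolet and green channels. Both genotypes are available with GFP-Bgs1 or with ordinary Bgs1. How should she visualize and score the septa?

One option makes a participant in the process serve as its marker. As with the peptide and the pump, the measurement would then describe the modified molecule. Here that molecule is the septum-building enzyme Bgs1, and its tag has an effect that neither example predicts. GFP-Bgs1 partly corrects ring sliding and faulty septation in pxl1Δ. Wild-type septa are already centered and cannot improve, so sharing the tag cancels nothing, and Pxl1's contribution is underestimated.

She should stain the untagged pair with Calcofluor White. For cell length L and distance d from septum to nearest tip, percent offset is 100 × (L/2 − d)/L. She should report its distribution and the fraction above 10%, expecting about three in ten mutant septa, and count multiseptated cells separately.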